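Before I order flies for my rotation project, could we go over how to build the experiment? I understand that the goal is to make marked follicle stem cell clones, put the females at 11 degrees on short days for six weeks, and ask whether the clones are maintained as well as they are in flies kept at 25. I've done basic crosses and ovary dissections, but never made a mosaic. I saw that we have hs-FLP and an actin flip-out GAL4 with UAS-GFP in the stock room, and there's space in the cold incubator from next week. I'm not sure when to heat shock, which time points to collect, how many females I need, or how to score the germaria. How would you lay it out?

I'd induce clones at 25°C, let transient clones clear, and then split the females between temperatures, so both groups start with the same labelling. Your existing stocks should do.

1. Cross hs-FLP virgins to flip-out GAL4, UAS-GFP males. Raise the progeny at 18 to 22°C to limit leaky flipping.

2. Pilot 10, 20 and 30 minute shocks in a 37°C water bath on two-day-old females. Dissect a week later and choose a dose that labels roughly a quarter to a third of germaria.

3. Shock the main cohort and keep it on yeasted food at 25°C for seven days, so labelled daughters move out of the germarium. Dissect a baseline group, then randomise the rest to 11°C with 10 hours of light or to 25°C.

4. Collect both groups at three and six weeks, and again after a further week with both at 25°C. That recovery sample matters because GAL4 is weaker in the cold, and stalled daughters can resemble maintained clones. Include unshocked controls at baseline and six weeks.

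5. Aim for 15 females per group per time point, scoring 10 to 20 germaria each. Start with about 250 to cover controls and deaths, and repeat with independent cohorts if time allows. Flip warm vials every two or three days and cold ones weekly onto precooled food.

6. Stain for GFP and Fas3, with DAPI. Scoring blind, count a stem cell clone when there is a marked cell at the region 2a/2b boundary, just anterior to strong Fas3, with marked follicle descendants. Compare the percentage of positive germaria per female with baseline, and record fully marked ones too, since clones normally disappear or take over through competition.

7. Check that the label lasts. The flip-out is permanent, but GFP needs continued expression, so dormant cells may go dark and look like lost clones. Whether follicle stem cells do this is uncertain, so keep some females at each temperature that you've shocked repeatedly to label nearly every cell. Find their boundary cells by Fas3 and DAPI, then score GFP. If the labelled fraction falls in the cold, rely on the recovery sample, provided labelling returns in these controls.

Before starting, ask whether your supervisor wants classical diapause, which usually means chilling virgins within hours of eclosion. If so, pilot shocking late pupae instead, accepting that you'll label precursors too. Either way, set the cross now, because the whole run takes about eleven weeks.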